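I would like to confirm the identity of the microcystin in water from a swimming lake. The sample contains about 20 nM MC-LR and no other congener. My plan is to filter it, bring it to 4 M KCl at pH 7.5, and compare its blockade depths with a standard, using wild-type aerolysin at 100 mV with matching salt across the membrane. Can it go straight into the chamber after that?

Yes, it can. Loading becomes a problem when there is enough microcystin to produce two-level blockades that often fail to clear. That happens with MC-LR at 2 µM, and with MC-LY or MC-LW at only 50 nM, and dilution restores usable events. Your water holds only MC-LR at about 20 nM, a level at which filtered lake water gives ordinary, identifiable blockades. Your voltage also suits this congener.

Look over the raw trace as you normally would, and match the depths to a 50 nM standard recorded under the same conditions. Run the sample undiluted.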